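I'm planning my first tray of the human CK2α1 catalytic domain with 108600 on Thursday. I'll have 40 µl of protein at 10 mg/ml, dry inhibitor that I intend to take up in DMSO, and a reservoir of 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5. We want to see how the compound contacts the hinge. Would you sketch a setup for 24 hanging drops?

Change one thing before you open the vial, which is the solvent. The powder will dissolve in DMSO, but adding that solution to these CK2α1 drops gives thick precipitate and no crystals. A clear stock tube won't warn you.

Make up 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and use it to bring the inhibitor to 10 mM. With this stock, the complex grows as thin plates that diffract to high resolution. Why the swap helps remains an open question, but it works for exactly your protein and compound.

Keep your reservoir as it is. On each cover slide, mix 1 µl of protein and 1 µl of reservoir, then add 0.2 µl of stock, which puts the inhibitor near 0.9 mM. The tray will consume 24 µl of protein and 4.8 µl of stock, plus pipetting losses.

Seal the wells and leave them at 20 °C. Once you have data, confirm the inhibitor in the ATP site with an omit map and then measure your hinge contacts.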